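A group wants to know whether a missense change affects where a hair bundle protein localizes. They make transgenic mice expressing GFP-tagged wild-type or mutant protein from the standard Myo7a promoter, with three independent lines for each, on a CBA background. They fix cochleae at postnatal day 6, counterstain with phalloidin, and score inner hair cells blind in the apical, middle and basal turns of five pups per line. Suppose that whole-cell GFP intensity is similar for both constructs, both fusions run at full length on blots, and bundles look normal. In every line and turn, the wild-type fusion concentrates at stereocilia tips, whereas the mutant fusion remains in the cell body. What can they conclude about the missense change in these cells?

The comparison is between two fusions that differ by a missense change, driven by the same promoter on the same background. One reaches the stereocilia tips and the other stays in the cell body, so I want to know whether anything besides that change could produce such a consistent split.

Transgenes vary with insertion site and copy number, but three independent lines per construct make an insertion accident very unlikely. Excess protein could saturate transport, and too little could make tip labelling invisible, yet whole-cell GFP intensity is similar. Cleavage could release GFP into the cytoplasm, but both fusions run at full length.

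The tag could interfere with targeting, although the wild-type fusion carries it and reaches the tips. An effect that needs both the tag and the mutation remains conceivable, but nothing here points to one. The Myo7a promoter may not reproduce native expression levels, but it drives both constructs in the relevant cells, so it does not explain their difference.

At postnatal day 6 the bundles are still maturing, with the base ahead of the apex. A mismatch in stage could mislead in a single region, but the result holds in every turn and was scored blind in five pups per line. Normal-looking bundles also argue against the mutant simply having no tips to reach.

The endogenous protein is presumably still present. It could support those normal bundles and compete with a weakened mutant for transport, so I would not infer how the mutant behaves when it is the only copy, or whether hearing suffers. Nor does the distribution distinguish faulty folding, transport or retention. Those are further questions, and the localization result does not depend on answering them.

I would conclude that the missense change prevents the protein's normal accumulation at stereocilia tips in these inner hair cells, leaving it in the cell body. I would report that as shown for the GFP fusion at postnatal day 6, with no additional control needed. I am highly confident in this reading, given the agreement across independent lines.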